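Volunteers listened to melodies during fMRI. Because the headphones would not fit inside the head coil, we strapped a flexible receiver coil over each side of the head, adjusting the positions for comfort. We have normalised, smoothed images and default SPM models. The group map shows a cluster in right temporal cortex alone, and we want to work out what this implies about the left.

First overlay every analysis mask on the anatomy, and inspect each mean image for dark cortex. Recorded intensity is roughly tissue signal times coil sensitivity. SPM requires over 80% of global intensity in every volume and volunteer, so one distant coil can leave left temporal cortex untested.

If signal survives, a volunteer's smoothed mean M, divided by the group average G, estimates relative sensitivity. Multiplying their volumes by G / M therefore cancels it, although signal-to-noise stays unchanged. Avoid near-zero M, refit both levels and recheck coverage. Shared darkness persists, requiring a lower masking threshold and an explicit brain mask.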